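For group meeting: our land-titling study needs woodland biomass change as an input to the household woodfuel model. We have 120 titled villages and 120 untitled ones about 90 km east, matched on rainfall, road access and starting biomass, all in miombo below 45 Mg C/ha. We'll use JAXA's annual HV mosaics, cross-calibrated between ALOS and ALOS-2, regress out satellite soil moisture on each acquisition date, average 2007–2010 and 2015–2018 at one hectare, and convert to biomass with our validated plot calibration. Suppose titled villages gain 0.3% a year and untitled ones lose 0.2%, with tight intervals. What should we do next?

Before this goes into the woodfuel model, we should translate it back into what the radar saw. Half a percentage point a year over eight years is about a 4% difference in biomass, which on a typical woodland calibration is roughly a tenth of a decibel. Saturation isn't much of a worry, because L-band HV remains responsive below 45 Mg C/ha. Speckle averages away over so many hectares, and a uniform offset between the two satellites should largely cancel, given cross-calibration and matched starting biomass.

The mosaics themselves deserve more thought. Each annual layer is stitched from strips about 70 km wide, acquired on different dates and radiometrically adjusted. With our groups 90 km apart, titled and untitled villages probably fall mostly in different strips, and the strip layout changes between satellites. Any error belonging to a pass is then shared by most of one group. Our regression addresses soil moisture, but it leaves calibration residuals, seam balancing, viewing angle and some of the variation in canopy water. Those can plausibly exceed a tenth of a decibel, even after averaging four years.

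That also undermines the tight intervals. For this kind of error we have a handful of passes on each side, however many villages we include. Matching on rainfall and roads doesn't match acquisitions, and a plot calibration can predict biomass well while missing a regional drift this small.

Our next step should be to run the identical pipeline on woodland that titling cannot have affected, such as reserve interiors of similar biomass, within each group's strips, using the mosaic date layers to identify them. We then express each village's change relative to that reference, with uncertainty assessed by strip. If the reference woodland shows the same east-west gap, we have no evidence of a titling effect, and if the gap belongs only to the villages, we pass it on. The effect may be real, but an artefact is plausible enough that we should wait.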